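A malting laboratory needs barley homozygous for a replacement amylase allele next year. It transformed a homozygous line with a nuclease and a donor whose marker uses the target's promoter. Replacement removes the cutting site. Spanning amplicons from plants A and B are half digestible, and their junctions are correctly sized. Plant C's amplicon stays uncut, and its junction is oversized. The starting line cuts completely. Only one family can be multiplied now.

Which family is likeliest to supply the malting grain?

Choose C. Losing both sites probably marks the strong, early cutting that yields heritable replacement, and an oversized junction can be genuine targeting with one end-joined side.

Why might multiplying A or B waste the season?

Their apparently ideal pattern often reflects recombined donor integrated elsewhere or changes that miss the germline.

When can malting be booked?

Wait until about twelve selfed offspring are genotyped and a replacement homozygote is verified at both ends. The ranking has thin support, and end joining alone also causes resistance.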